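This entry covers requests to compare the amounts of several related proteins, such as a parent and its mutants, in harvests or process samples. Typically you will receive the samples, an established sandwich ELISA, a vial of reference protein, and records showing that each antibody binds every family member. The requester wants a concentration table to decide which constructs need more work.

1. **Prepare a standard for every variant, using the samples' host and process.** This matters most. Variants that bind each antibody alike can differ severalfold in a sandwich, possibly through shape changes on capture or glycosylation.
2. **Assign concentrations independently, for example by A280.** Values assigned by the ELISA would inherit its bias.
3. **Run all standards on one plate in sample matrix, fit four-parameter logistic curves, and check parallelism.** This removes plate and matrix differences. Parallelism and good replicates cannot exclude a constant bias.
4. **Calculate r = apparent concentration against the reference / known concentration.** The reference may stand in only where r is within your tolerance of one.
5. **Report each variant from its own curve.** Correct archived values as reading / r only when r is independent of dilution, because otherwise no single correction fits.
6. **Recover spikes at about five levels over several days.** This tests accuracy, with 80–120% a common target.
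7. **Use stained-gel densitometry if standards are unavailable.** It bypasses the antibodies. Send a construct for rework only after its deficit is confirmed.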